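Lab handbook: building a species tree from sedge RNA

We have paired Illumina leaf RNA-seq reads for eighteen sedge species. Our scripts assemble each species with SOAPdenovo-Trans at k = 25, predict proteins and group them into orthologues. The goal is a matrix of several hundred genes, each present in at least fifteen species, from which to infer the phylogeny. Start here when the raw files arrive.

Most people would trim gently, assemble, and then relax the fifteen-species rule when few genes qualify. Yet gentle trimming can halve conserved gene recovery with these assembly settings, leaving gaps that no orthologue search can fill.

1. Run Rcorrector on each raw library, since correction generally improves completeness. Retain the originals for examining variants between gene copies.

2. Clip adapters in Trimmomatic, then apply SLIDINGWINDOW:4:15 MINLEN:30. This step matters most for filling the matrix, so tolerate losing roughly a quarter of the reads.

3. Assemble two species under both light and strict trimming, because the benefit is established for few plants. Compare BUSCO recovery, complete open reading frames and reads mapping back.

4. For those species, compare Trinity with SOAPdenovo-Trans at k = 21 and with multiple k-mers, which can do as well or better on strictly filtered reads. Give Trinity lightly trimmed reads, as they usually yield slightly more genes there.

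5. Process all eighteen species with the best combination before grouping orthologues, so that fewer genes fail the rule through assembly losses.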